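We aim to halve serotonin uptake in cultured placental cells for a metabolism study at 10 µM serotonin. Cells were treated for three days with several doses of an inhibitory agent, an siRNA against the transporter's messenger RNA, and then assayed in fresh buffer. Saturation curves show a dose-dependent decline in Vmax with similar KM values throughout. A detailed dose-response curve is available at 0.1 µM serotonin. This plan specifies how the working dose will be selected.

We will fit the existing dose-response curve, after subtracting background and normalizing to nontargeting siRNA, and select the dose leaving 50% of specific uptake.

Carrying potency across substrate concentrations can mislead when a reversible ligand prefers the inward-facing transporter, which becomes more abundant as serotonin rises. An siRNA, however, reduces how much transporter is made and binds none of its conformations. The remaining molecules cycle normally, which explains the lower Vmax and steady KM. The fractional reduction in initial rate therefore applies at 10 µM too, and no additional substrate series is planned.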